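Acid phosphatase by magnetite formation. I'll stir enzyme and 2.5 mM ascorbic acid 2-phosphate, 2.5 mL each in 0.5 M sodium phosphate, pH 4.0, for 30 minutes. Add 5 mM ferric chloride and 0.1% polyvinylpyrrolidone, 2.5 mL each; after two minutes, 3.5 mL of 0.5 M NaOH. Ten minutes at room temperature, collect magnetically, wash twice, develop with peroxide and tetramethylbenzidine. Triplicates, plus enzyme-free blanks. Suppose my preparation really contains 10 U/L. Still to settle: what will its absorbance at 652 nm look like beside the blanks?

The buffer is 0.5 M phosphate, which puts 2.5 mmol of phosphate against 12.5 µmol of iron, a 200-fold excess. Phosphate released from the substrate could also bind iron, but 10 U/L would supply only about 0.75 µmol in 30 minutes, which is trivial beside the buffer.

That much phosphate defeats the assay at three points. It competitively inhibits acid phosphatase, typically at millimolar levels, so little ascorbate will form. It ties up the iron as ferric phosphate and phosphate complexes. It also absorbs the alkali: 1.75 mmol of NaOH converts only 70% of the dihydrogen phosphate, leaving the pH near 7, well short of the roughly 9 to 11 wanted for magnetite precipitation.

The magnet will collect essentially nothing, so my 10 U/L samples will read about the same as the blanks, with both near background despite the active enzyme. I'll make up both enzyme and substrate in 0.1 M acetate at pH 4.0 instead, and confirm that the mixture turns strongly alkaline after the NaOH.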